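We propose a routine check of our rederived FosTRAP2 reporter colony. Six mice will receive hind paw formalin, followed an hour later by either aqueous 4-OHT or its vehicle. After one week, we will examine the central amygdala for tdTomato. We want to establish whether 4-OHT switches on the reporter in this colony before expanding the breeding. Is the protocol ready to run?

The short interval made me pause, because the delivery procedure can itself produce the signal. When it does, a sham shares the treatment's effect and makes it look smaller. Handling and puncture activate this region, so saline-injected mice show extra labeling even with a two-hour delay. Studies seeking formalin-specific neurons therefore favor about five hours, when the sham response has waned and formalin's remains.

That matters only if the conclusion depends on what activated the cells. Yours depends on whether 4-OHT permits recombination. Some tagged neurons will probably have responded to the needle, but they demonstrate a working reporter just as well, and the needle cannot substitute for 4-OHT in the vehicle group. Run it as written, dosing at one hour, and look for clearly more tdTomato with the drug than without.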